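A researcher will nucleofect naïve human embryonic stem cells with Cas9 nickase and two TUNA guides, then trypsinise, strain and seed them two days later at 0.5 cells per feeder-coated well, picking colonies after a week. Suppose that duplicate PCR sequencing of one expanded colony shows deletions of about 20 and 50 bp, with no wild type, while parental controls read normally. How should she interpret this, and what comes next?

Let's start with what the sequencing sees: the pooled alleles that our primers can amplify from the colony. If editing had failed, we would see the parental sequence. Surviving unedited cells would add it too, and mouse feeders could at most add a recognisable mouse sequence. Two reproducible deletions, absent from the parental control, are what we expect when paired nicks are repaired independently on two chromosomes.

Could we instead have two founders? At 0.5 cells per well, Poisson loading puts more than one cell in roughly a quarter of occupied wells. But both must survive and contribute to the picked colony, and both must lack any amplifiable wild-type allele. Their four alleles must also collapse to just two sequences, through identical repairs or larger deletions that remove a primer site. A mixture would usually show wild type or three or four alleles, so it is much less likely than one cell with two edits. Waiting two days before seeding also lets much of the editing finish first.

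We should therefore read this as a clone edited on both alleles, with one deletion of about 20 bp and one of about 50 bp. Next we expand and bank it, map the deletions, and check karyotype and pluripotency, with no need to reclone on this evidence. Because TUNA is a long noncoding RNA, we then measure the transcript and check which element was removed before calling it a functional knockout, and take it into phenotyping alongside independent clones.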